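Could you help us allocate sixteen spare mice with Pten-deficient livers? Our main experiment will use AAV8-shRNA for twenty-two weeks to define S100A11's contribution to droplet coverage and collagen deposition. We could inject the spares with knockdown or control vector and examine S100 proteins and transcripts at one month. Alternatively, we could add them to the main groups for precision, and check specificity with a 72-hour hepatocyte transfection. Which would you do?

Extra precision helps only if you know what is being estimated. When a protein is kept low for months, one of its relatives may follow it down, and a short culture gives no assurance against that. Larger groups would merely measure the combined effect more tightly.

For you, the companion would be S100A10. Losing it could flatter the collagen result. It could push droplet coverage in either direction, as laboratories have reached opposite answers on that.

So inject the spares, eight with each vector. Continued S100A11 knockdown can partly deplete S100A10 protein in this model, even though three days of siRNA leaves it intact. That may not hold in every lab, but those numbers should reveal it by one month. Use paralog-specific antibodies, run RT-qPCR on the same livers, and don't let normal mRNA overrule a weaker band. Repeat at week twenty-two. If the protein is down, include an S100A10-only knockdown with comparable depletion, and report whether it raises or lowers steatosis in your mice.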